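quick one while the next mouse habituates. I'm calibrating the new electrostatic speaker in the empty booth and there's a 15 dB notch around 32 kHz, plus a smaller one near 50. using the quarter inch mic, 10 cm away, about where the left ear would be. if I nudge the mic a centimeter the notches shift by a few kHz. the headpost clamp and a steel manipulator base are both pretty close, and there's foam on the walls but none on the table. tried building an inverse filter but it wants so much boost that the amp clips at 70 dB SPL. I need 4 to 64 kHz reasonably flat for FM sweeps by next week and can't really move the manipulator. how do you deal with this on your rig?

Those notches are almost certainly reflections, since they move with the mic, so I'd fix the echoes before equalizing. The wavelength at 32 kHz is only about 11 mm, which makes the clamp, steel base and bare table good mirrors.

Put 2 to 5 cm of open-cell foam on the table, cover the manipulator base, and wrap the clamp in thin foam or felt. Raise the speaker and aim it at the ear along a path that clears the metal. Moving it in to 5 to 7 cm also buys level and strengthens the direct sound relative to the echoes. Point the mic at the speaker if it's a free-field type, and carefully remove its protective grid, which adds ripple at these frequencies.

To find the culprit quickly, play noise and watch the spectrum while covering one surface at a time. You can also look at the impulse response, where every 29 µs of echo delay means 1 cm of extra path. If both notches come from one echo, their 18 kHz spacing implies only about 2 cm of extra path, so start with whatever is nearest the mic or the direct line, probably the clamp.

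Then measure at about five positions within a few millimeters of the ear, average the magnitude spectra, smooth to about a sixth of an octave, and invert that. Cap the boost at 6 to 10 dB and correct only from 4 to 64 kHz. Don't try to fill any remaining narrow notch, because it will shift once the mouse is there. Within about 5 dB either way is a reasonable target. Do the final check with a dummy head and the manipulator in recording position, play the actual sweeps at your highest level to check for distortion, and mark the speaker position.

If it still clips, run at 60 to 65 dB SPL, or accept the residual dip and report the measured spectrum.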